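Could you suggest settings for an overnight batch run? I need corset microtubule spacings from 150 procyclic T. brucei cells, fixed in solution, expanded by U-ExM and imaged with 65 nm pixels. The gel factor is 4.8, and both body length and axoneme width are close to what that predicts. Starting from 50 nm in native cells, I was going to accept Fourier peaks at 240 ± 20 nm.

Measure the period in about ten flat patches before launching the batch. Project just the corset layer and search its spectrum across the stripes, from 190 to 480 nm. Confirm the strongest band by checking that filtering it out largely removes the stripes. Set your batch limits around the resulting mean, covering the spread among patches.

Expect roughly 300 nm, with limits near 240–380 nm. Your proposed range would miss that peak, because the corset can show sixfold apparent expansion even when body length and axonemes follow the gel.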